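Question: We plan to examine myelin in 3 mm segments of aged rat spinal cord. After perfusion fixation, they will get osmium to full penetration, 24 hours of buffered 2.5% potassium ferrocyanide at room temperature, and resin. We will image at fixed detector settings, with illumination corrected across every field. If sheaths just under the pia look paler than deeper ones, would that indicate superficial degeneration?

Best answer: Uneven illumination is the usual worry with a pale margin, but your correction covers that.

What remains is that your supposedly diseased region is also the first to meet every solution. A bath capable of extracting an earlier deposit has the most time to do so near an exposed face, and can draw a convincing anatomical border there.

In brain, separate ferrocyanide treatment can wash osmium out from the surface inward and, if greatly prolonged, destroy the tissue. Cord may behave likewise, though that needs checking. If it does, healthy outer axons could be scored as degenerating.

Establish the ferrocyanide duration before diagnosing anything. There is no universal cutoff: labs differ, short baths can leave gradients, and 17–22 hours can work in 2 mm brain when more osmium follows. Use a validated cord protocol in its entirety, or treat neighbouring segments for 1.5, 6, 12, 18 and 24 hours with everything afterwards held constant. Compare periphery and core by electron microscopy. Washout should deepen with time and appear at the cut ends too. Select the shortest exposure giving adequate contrast at both depths.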